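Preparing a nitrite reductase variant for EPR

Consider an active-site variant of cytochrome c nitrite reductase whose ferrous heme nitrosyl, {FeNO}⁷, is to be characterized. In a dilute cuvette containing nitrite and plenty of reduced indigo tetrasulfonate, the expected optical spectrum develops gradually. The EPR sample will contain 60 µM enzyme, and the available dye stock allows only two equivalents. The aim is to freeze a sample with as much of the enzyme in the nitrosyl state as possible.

Simply concentrating the cuvette mixture can lose half the signal or more. The nitrosyl slowly releases NO, and each replacement consumes electrons. Abundant dye hides this leak, but two equivalents run out. The remedy is to add excess NO donor after reduction, so that free NO pushes dissociation backward.

In anaerobic 50 mM HEPES at pH 7, combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced dye. After 30 minutes, add diethylamine NONOate to 1.8 mM from a 20 mM stock in anaerobic NaOH at pH 11 or above. Cap, wait another 60 minutes, and freeze anaerobically.

The waiting matters because variants can need over an hour, probably as slow loss of the proximal ligand pulls an unfavorable reduction forward. These times are working values, so rehearse the ratios with 10 µM enzyme in a capped 1 mm cuvette and find when the heme spectrum plateaus.

A matched sample frozen before donor addition should give a weaker signal of similar shape. The product is mainly five-coordinate and may lie off the catalytic cycle.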